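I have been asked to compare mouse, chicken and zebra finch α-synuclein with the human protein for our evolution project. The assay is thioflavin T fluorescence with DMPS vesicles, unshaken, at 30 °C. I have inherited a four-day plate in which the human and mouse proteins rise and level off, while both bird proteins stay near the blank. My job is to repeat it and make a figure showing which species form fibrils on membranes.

What catches my eye is that the negatives were watched for only about 100 h. On this lipid, a single substitution in the human protein can hold the signal low for 200–300 h, after which it reaches 50 or more times the wild-type level. I don't know whether bird proteins do that, but four days cannot exclude it.

I'll make the repeat a 600 h pilot, with 400 h as the minimum, reading every 20 minutes in a foil-sealed nonbinding plate with 0.01% azide. The human plateau must sit below 1% of the detector range so that a late surge stays measurable.

I also need a starting circular dichroism spectrum and spare wells for spectra and electron microscopy at 200, 400 and 600 h, because steady fluorescence can conceal growing β-sheet content. A late rise counts once a second preparation repeats it, the 218 nm signal strengthens and I see fibrils.

My figure will show logarithmic traces and species order at several times. Anything still flat gets the label "not detected by 600 h".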